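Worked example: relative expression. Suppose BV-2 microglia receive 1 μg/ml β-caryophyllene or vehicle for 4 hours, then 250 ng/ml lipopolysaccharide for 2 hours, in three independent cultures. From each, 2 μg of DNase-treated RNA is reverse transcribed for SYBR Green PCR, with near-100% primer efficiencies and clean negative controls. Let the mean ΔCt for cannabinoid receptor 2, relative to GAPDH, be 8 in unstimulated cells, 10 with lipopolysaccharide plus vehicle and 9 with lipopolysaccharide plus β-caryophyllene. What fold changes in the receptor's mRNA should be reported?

From the cell's side, four hours with β-caryophyllene or vehicle are followed by a strong TLR4 signal. Inflammatory transcription starts within minutes, and two hours is enough for a short-lived receptor message to fall substantially. The cell also begins shifting towards glycolysis, which raises the question of whether GAPDH stays still.

To create the whole two-cycle shift, GAPDH mRNA would have to rise fourfold in those two hours. To create the one-cycle treatment difference, β-caryophyllene would have to halve it relative to vehicle. GAPDH message is abundant and fairly long-lived, and the early glycolytic response relies largely on existing enzymes, so changes that large are unlikely with this short exposure and modest dose. A drift of a few tenths of a cycle would alter the estimates by roughly 20% without changing their direction. Since every reaction starts from 2 μg of RNA, similar raw GAPDH Ct values across groups would give you a useful check.

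With near-100% efficiencies, fold change is 2 raised to the power of minus ΔΔCt. Relative to unstimulated cells, report 0.25-fold for lipopolysaccharide plus vehicle (ΔΔCt = 2, a 75% decrease) and 0.5-fold for lipopolysaccharide plus β-caryophyllene (ΔΔCt = 1, a 50% decrease). Relative to lipopolysaccharide plus vehicle, β-caryophyllene gives 2-fold higher receptor mRNA (ΔΔCt = −1). It therefore partly offsets the fall at two hours, leaving expression at half the unstimulated level.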